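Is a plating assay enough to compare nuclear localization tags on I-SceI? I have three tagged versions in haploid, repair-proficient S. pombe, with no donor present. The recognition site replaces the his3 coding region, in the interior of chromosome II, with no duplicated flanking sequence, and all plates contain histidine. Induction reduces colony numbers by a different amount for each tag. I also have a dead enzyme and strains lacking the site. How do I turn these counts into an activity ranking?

The usual approach is to treat fewer colonies as more cutting, and its flaw is that it assumes a cut cell dies. In fission yeast, that can be badly wrong near a dispensable chromosome end. The cell loses the tip, degrades inward until it meets a repeat, and recombines with another end to regain a telomere. The target disappears and the cell grows, so a good enzyme looks inactive.

Your site is in the interior of chromosome II, with essential genes on both sides. No cell can survive by throwing away the rest of that arm. You also have no flanking duplication that could repair the break by deletion. Plating is therefore an appropriate assay, and you can analyze it in the standard way.

1. Do the routine pilot with one active version and the dead enzyme. Measure cutting in the first few hours by Southern blot, or by qPCR across the site normalized to an uncut locus. The active enzyme should both cut and reduce plating, and the dead one should do neither.
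2. For each tag, count induced and uninduced plates from the same culture. Correct for dilution and plated volume to obtain colony-forming units.
3. Do the same for the matching strain without the site. This captures any growth cost of the inducer or the tagged protein.
4. Calculate normalized survival as (induced / uninduced with the site) divided by (induced / uninduced without the site).
5. Repeat with independent cultures and rank the tags. Lower survival means greater activity in the cell, which includes any effect of the tag on protein level or nuclear import.
6. If two tags both leave hardly any colonies, shorten or weaken induction until you can distinguish them.

If the pilot behaves and your differences exceed the spread between cultures, report the ranking from the strains you already have.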